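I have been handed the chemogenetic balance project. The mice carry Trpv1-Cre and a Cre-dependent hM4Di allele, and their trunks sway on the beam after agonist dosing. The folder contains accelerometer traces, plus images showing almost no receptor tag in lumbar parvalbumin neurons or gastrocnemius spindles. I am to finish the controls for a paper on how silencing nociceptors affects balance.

What else could I be silencing? Embryonic Trpv1 expression lets this Cre permanently switch on the receptor in some back muscle proprioceptors. Leg proprioceptors are molecularly different, so these images cannot reassure me, and neither can adult TRPV1 staining.

I need to score the tag in parvalbumin/Runx3 cells at T6-T9, in erector spinae sensory endings, and in VGLUT1 boutons on median motor column neurons, alongside their limb counterparts. Labeling there would not prove that these cells cause the sway, but it would stop me from crediting nociceptors alone.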